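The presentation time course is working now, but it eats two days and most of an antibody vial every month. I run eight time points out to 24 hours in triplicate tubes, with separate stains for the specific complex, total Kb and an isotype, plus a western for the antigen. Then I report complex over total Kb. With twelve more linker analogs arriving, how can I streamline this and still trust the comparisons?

I'd screen the analogs in 96-well plates at two time points, stop dividing by total Kb, and save the full time course and westerns for the best two or three.

1. Choose one time on the rise and one near the peak from your existing curves. Run three concentrations, such as 10, 100 and 1,000 nM, because linkers can shift both potency and the hook effect. Stagger dosing so everything is harvested together.

2. Use duplicate wells and repeat on three separate days, which tells you more than triplicate tubes. Put matched DMSO and your current compound on every plate.

3. Titrate the complex antibody, then stain about 100,000 cells in 25 to 50 µL with a viability dye. This is probably your biggest antibody saving.

4. Replace the isotype at every point with a few wells of antigen-negative cells stained for the complex, which measure background better. Include a peptide-pulsed positive control.

5. Combine the complex and total Kb stains only after checking for competition, since both bind the same molecule. Compare single and combined staining on peptide-pulsed and degrader-treated cells. If either signal drops, keep Kb separate and run it only at the top dose.

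6. Report the background-subtracted complex median, expressing each analog's increase over vehicle as a percentage of the reference compound's increase. Show total Kb separately. Peptide supply can limit surface class I, so degrading an abundant antigen with a strong epitope may raise Kb itself, and the ratio would then understate your best analogs. This won't happen in every line, so check your existing Kb curves. If Kb rises, stain Db and treat antigen-negative cells too. A rise confined to Kb in antigen-expressing cells points to peptide supply.

7. Freeze pellets from parallel wells and blot only the leaders and any surprises. If your antigen has a fluorescent tag, read degradation in the same flow run.

Before switching, run your current compound and a weaker one, if available, in both formats. If the effect sizes and ranking agree, with neither divided by Kb, go ahead. Should early and late rankings differ for a new analog, give it a full time course, since it may simply be slower. Freezing a bank of cells at one passage will also help keep later batches comparable.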